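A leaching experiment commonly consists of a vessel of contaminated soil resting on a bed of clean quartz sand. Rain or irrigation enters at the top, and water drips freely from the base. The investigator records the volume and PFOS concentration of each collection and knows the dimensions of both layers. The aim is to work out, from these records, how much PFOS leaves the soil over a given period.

Start with conservation of mass. The PFOS leaving the soil equals the PFOS collected plus the PFOS stored in the bed. Leachate alone measures release only when that storage is small.

At concentration C, a unit volume of bed holds θC in its water, where θ is volumetric water content. Quartz sorbs little, but drained sand also contains air-water interfaces. These hold KAC, where A is their area per volume and K is the interfacial partition coefficient. A bed of thickness L therefore stores LC(θ + KA) per unit area. A drainage depth D delivers DC, so filling that store requires

D = L(θ + KA).

Obtain θ from the sand's retention curve, the flow rate and the outlet condition. To obtain A, equate the work of draining the pores with the surface energy created:

A = (ρg/γ)∫h dθ.

Here h is suction head, integrated from the operating θ to saturation, ρ is water density, g is gravity and γ is surface tension. Coarse sand at about one-fifth saturation has θ near 0.07 and A near 43 cm⁻¹.

For PFOS below about 1 mg/L, start with K = 0.15 cm. Then KA is about 6.5, dwarfing θ. **Each centimetre of sand delays breakthrough by roughly 65 mm of drainage**, so 5 cm can hide much of a year's leaching. These values are thinly supported, so also try K from 0.03 to 0.6 cm.

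It follows that D should be small, perhaps below a tenth of expected drainage. Rest the soil on fine stainless mesh over a perforated plate, a logical but untested design, or use minimal coarse gravel. Otherwise, model the retention and run longer.

Because A vanishes at saturation, a flooded recovery test can pass misleadingly. Pack unsaturated, and compare PFOS with a conservative tracer at realistic unsaturated flow. Finally, measure the storage term by extracting the bed with its pore water, and include it in the balance with soil and leachate.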